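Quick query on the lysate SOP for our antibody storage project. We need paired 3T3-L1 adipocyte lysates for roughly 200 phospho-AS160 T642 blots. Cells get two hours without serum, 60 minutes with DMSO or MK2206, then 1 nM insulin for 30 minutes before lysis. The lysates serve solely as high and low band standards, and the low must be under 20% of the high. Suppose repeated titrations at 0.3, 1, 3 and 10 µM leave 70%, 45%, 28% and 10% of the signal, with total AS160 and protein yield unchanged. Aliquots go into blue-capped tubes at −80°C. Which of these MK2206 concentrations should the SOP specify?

The measured quantity is the phospho-T642 band remaining after inhibitor treatment, relative to the insulin-stimulated DMSO control. The required quantity is the ratio of a low band standard to a high one. These are essentially the same measurement, so little inference separates the titration from the specification. Residual signals of 70%, 45% and 28% fail the 20% limit, while 10% passes with a twofold margin.

The usual objection to 10 µM MK2206 is that it may affect targets other than Akt. That would matter if the lysates were used to assign a biological effect to Akt. Here they only supply different amounts of an epitope, and the route by which phosphorylation falls does not affect that use. Toxicity or loss of AS160 could make the pair poorly matched, but unchanged protein yield and total AS160 argue against both.

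An intermediate concentration offers no real benefit. Interpolation puts the threshold near 5 µM, where ordinary variation between preparations could cause failure, and the saving in inhibitor would be trivial. The residual band might include some nonspecific signal, but that is already counted in the 10%. Likewise, saturation of the high band would make the measured separation smaller than the true separation, so it would not create a false pass.

The remaining link is between the titration and the material used over roughly 200 blots. The result has been repeated under the intended treatment conditions, and aliquoting at −80°C is appropriate for preserving phosphoprotein lysates without repeated thawing. Nothing in that scale or storage plan changes the dose required.

Specify 10 µM MK2206 for the 60-minute pretreatment. It is the only tested concentration that meets the requirement, and the repeated titrations support it with high confidence.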